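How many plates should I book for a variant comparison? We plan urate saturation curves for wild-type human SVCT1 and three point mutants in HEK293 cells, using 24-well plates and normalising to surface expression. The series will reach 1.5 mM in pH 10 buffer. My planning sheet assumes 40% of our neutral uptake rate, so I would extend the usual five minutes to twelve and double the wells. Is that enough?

Unequal expression is what most people would query, but your surface normalisation deals with that.

Look instead at the input that drives the whole schedule, an expected loss that you haven't measured. Forecasts for unfamiliar conditions often assume that activity tracks one form of the substrate in solution and declines on either side of neutrality. A protein need not obey either rule, and compensating for an imaginary loss can spoil a sound assay.

Your 40% presumably comes from half the urate becoming dianion, with a little more deducted for alkaline stress. It would understate the wild-type signal more than twofold. You would spend extra plates, and the longer exposure might damage cells or take uptake beyond its linear phase.

Over five minutes, SVCT1 takes up urate about as well at pH 10 as at pH 7.4. Nobody knows why, and the evidence is too thin to exclude modest differences. Mutants may also behave differently, so book a pilot first. Test every construct and mock cells with 10 µM labelled urate at both pH values in sodium-matched Krebs–Ringer buffer, using 20 mM CAPS at pH 10. Confirm that the cells stay intact and uptake is linear through five minutes.

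Where the ratio of mock-subtracted clearances is near one, run the alkaline series for five minutes. If a mutant's ratio changes substantially, compare its clearance with wild type at pH 7.4 instead. Set the number of wells from the pilot's scatter, and delete the 40% from your sheet.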